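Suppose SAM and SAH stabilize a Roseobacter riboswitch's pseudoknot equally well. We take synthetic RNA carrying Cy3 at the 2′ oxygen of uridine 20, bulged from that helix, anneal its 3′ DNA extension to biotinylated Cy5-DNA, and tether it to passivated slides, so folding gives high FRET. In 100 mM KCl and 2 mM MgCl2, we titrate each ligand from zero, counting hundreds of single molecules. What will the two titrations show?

Energy transfer from Cy3 to Cy5 depends steeply on their separation, so each tethered molecule reports whether its pseudoknot is open, giving low FRET, or closed, giving high FRET. A ligand that binds the closed form draws molecules into that state, and we measure the shift from the areas of the two histogram peaks.

We might wonder whether Cy3 itself disturbs the pseudoknot. To distort the comparison, it would have to prevent folding or favour one ligand over the other. Here it sits on the ribose of a bulged nucleotide, outside the base-paired stack, where it should project into solvent. We also use the same labelled RNA in both titrations, so a modest change in folding energy would move both curves together.

Without ligand, we therefore expect a substantial low-FRET population alongside some high-FRET molecules, since the pseudoknot can close transiently in 2 mM magnesium. As we add either SAM or SAH, the high-FRET peak will grow at the expense of the low-FRET peak, with little change in their positions, until binding saturates. With a few hundred molecules at each concentration, we can estimate each fraction to within roughly three percentage points.

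Given equal stabilization, the two titrations will look essentially alike, rising through similar midpoints to the same high-FRET plateau within that scatter.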